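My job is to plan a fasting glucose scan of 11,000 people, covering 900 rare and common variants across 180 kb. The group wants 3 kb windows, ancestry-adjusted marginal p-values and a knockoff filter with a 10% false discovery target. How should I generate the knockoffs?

The score ignores correlated predictors, so whatever controls I build must carry the same indirect associations as the originals. Controls that carry less will lose contests they should sometimes win, hiding errors. For me, that would mean reporting too many null windows linked to glucose variants.

This is probably why the obvious choice, hidden Markov model knockoffs, can exceed the target with marginal scores, even at 50 states and in either frequency class. I'll use sequential regression, which holds up in equivalent simulated data.

I'll cluster tightly linked variants, regress each dosage in turn on correlated neighbours outside its cluster and their existing knockoffs, and add permuted residuals to the fitted values, making five sets jointly. Then I'll test generator and score together on our genotypes, using hundreds of traits with planted causal variants. The selected windows should average at most 10% false before I analyse glucose itself.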